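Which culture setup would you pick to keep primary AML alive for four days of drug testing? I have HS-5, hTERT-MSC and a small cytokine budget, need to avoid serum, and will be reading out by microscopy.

I'd use hTERT-MSC feeders in serum-free medium with a little SCF, FLT3 ligand and IL-3. They form a flatter, more stable layer than HS-5, which makes blasts easier to count, and 384-well volumes keep cytokine costs low. StemSpan SFEM II is my first choice of medium, with AIM-V as the cheaper option.

1. Three days before thawing, rinse a separate, 70% confluent dish of MSCs with PBS and switch it to your serum-free medium. Blasts added in fresh medium can peel feeders into uncountable clumps, and this conditioned medium makes that less likely.
2. The day before thawing, seed about 2,500 washed MSCs per well in 30 µL serum-free medium in 384-well imaging plates. If they need serum to attach, rinse it away before adding blasts. Fill the perimeter wells with PBS.
3. Thaw the AML into warm medium with DNase, and remove dead cells if viability is below about 70%.
4. Add 10,000 to 15,000 live cells per well in 15 µL freshly collected, centrifuged conditioned medium, on top of the existing 30 µL, with final SCF and FLT3 ligand at 50 ng/mL each and IL-3 at 10 ng/mL. Omit FLT3 ligand if you are testing FLT3 inhibitors, since it blunts their effect.
5. Rest overnight, check for holes and clumps, count baseline wells, then dose for 96 hours without feeding. Match DMSO at 0.1%, and include vehicle, full-kill and drug-treated feeder-only wells.
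6. Stain without washing, using Hoechst, DRAQ7 and fluorescent anti-CD45 to separate leukocytes from stroma. Add CD33, CD34 or CD117, according to the diagnostic phenotype, if blast purity is low.
7. Image at 10x or 20x with a short z-stack and report absolute live counts relative to vehicle.

HS-5 is better if you can't afford cytokines at all, because it secretes G-CSF, GM-CSF and IL-6. It tends to overgrow, so I'd use it as 25% conditioned medium, collected serum-free for 48 hours and filtered. This also simplifies imaging, but it can reduce venetoclax sensitivity and encourage differentiation. Cytokines alone are better for drugs that kill the feeders.

Before screening, compare these three setups on two or three samples and choose the simplest that keeps at least half the baseline blasts alive. Include MSC wells with blasts added in fresh medium, since conditioning may not help equally in every medium. Then keep the setup fixed across patients, since culture conditions shift drug responses.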